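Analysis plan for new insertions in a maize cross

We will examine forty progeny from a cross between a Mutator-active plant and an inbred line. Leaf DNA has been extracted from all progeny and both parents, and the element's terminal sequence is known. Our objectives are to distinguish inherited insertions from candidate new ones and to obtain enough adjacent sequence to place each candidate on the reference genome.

**Working assumption.** We will amplify flanks linearly, allow brief priming by a degenerate walker, and interpret discrete bands as junctions once controls pass. Estimating background from site counts would wrongly reject this design. With T ends, L linear cycles, N site pairs and priming probability p, junctions scale as TLp and background as Np², so inefficient priming favors junctions.

**Primers.** The outward primer will match 26–32 element bases, melt at 65°C or above, and carry a 19-base tail. Walkers will contain the identical tail, ten degenerate bases and a terminal GC-rich six-base palindrome. At least four will be screened individually.

**Reactions.** Taq reactions will contain 40 ng DNA, 0.2 µM outward primer and 0.4 µM walker. Twenty cycles with annealing and extension at 72°C will precede two permissive cycles annealing at 60°C. Products will be diluted 25-fold into 0.4 µM tail primer for 27 two-step cycles at 71°C.

**Principal control variable.** The permissive cycle count will be equal across compared samples and will never exceed five, because extra cycles let products with two walker ends accumulate.

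**Acceptance rules.** Every template will undergo round one with each primer alone and with both, followed by reamplification. We will score it when only the pair yields discrete bands, tolerating faint control smears. Walker-only bands or heavy smears will prompt fewer permissive cycles. Bands from the outward primer alone will be investigated as inverted copies or mispriming. Loss of known insertions will prompt cooler annealing in the linear phase. Nesting is reserved for background that survives adjustment.

**Scoring and confirmation.** We will check that parental bands reappear among the progeny. Bands absent from both parents will be candidate new insertions. Because both ends bear the tail, candidates will be cloned before sequencing. We will map reads in which element sequence extends beyond the primer into flanking DNA.

**Limitations.** Validation is confined to one laboratory and one transposon family, and p has not been measured. Recovery may be incomplete, so insertion counts will be reported as minimums.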